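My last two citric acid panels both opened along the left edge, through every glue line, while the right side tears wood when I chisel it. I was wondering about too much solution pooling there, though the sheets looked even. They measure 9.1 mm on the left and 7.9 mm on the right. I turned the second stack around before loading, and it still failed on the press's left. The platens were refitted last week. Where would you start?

I'd start with platen alignment. The failure stayed on the press's left when you turned the stack, that side is 1.2 mm thicker, and the platens have just been refitted. The left is almost certainly getting too little pressure, and citric acid needs close contact because it fills gaps poorly. Pooling would have followed the stack, so leave the solution alone.

1. Check the gap first. With the press cold, lay equal lengths of soft solder at the corners and centre, close just enough to flatten them, and measure each with a micrometer. Aim for agreement within about 0.1 mm. Thicker solder on the left confirms the tilt.

2. Isolate the press and secure the moving platen, then look for a missing shim, trapped debris, misplaced insulation or unevenly tightened bolts. If you use thickness stops, check that they match. Ask whoever did the refit to reseat and level the platens, then repeat the measurement hot using aluminium wire.

3. If the unloaded gap is even, suspect tilting under load from a binding guide or an off-centre stack. Press a centred, dry veneer stack at working pressure and measure its corners. If it comes out wedged, have the guides and ram checked.

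4. Check temperature too, since a disturbed heater connection could leave the left both less compressed and undercured. Put thermocouples in the left and right of that dry stack. A persistent difference above about 5 °C deserves a look at the heaters and sensor seating.

Once it's corrected, make one panel with the recipe unchanged and mark its orientation. Look for edge thicknesses within about 0.2 mm and wood tearing on both sides. If the repair has to wait, small centred panels between matched steel stops may keep you going, provided both stops are reached.

Keep both failed panels out of your strength data, including their good sides, which probably saw more pressure than intended.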